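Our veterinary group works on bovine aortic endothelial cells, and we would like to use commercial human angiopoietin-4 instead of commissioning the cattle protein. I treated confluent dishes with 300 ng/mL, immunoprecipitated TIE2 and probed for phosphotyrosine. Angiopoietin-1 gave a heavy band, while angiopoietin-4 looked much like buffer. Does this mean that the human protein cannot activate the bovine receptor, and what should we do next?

Look at the cell borders before ordering anything. A weak angiopoietin may activate only a little TIE2 at junctions, and lysis mixes that pool with all the unresponsive receptor.

Treat confluent coverslips for one hour with vehicle, angiopoietin-1, angiopoietin-2 or several angiopoietin-4 doses around your current one. Angiopoietin-2 should show recruitment with little activation. Fix, stain for total TIE2, phospho-TIE2 (human Tyr992) and nuclei, and image at fixed, unsaturated settings.

With the phospho channel hidden, outline several hundred randomly chosen contacts per condition. Subtract background and divide phospho-TIE2 by total TIE2 in each outline. This ratio is the deciding measurement, because it distinguishes activated receptor from receptor that has merely gathered there.

If it consistently exceeds vehicle over at least three independent experiments, the human protein works on your cells, although weakly. If it stays flat with working controls, report inactivity under these conditions.

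The approach rests on a few ligands in human cells overexpressing TIE2, so verify both stains in your bovine cells by TIE2 knockdown.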